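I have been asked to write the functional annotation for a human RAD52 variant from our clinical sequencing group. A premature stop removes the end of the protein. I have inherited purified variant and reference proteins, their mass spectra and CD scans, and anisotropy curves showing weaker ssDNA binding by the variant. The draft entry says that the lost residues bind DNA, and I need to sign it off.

Normally I would just divide the Kd values, but that could confuse lost contacts with altered assembly. Truncation can enrich closed RAD52 rings, which may bind some ten times less tightly than open ones, and neither intact mass nor CD would warn me. Since not every lab sees both forms, I will examine both samples by high-resolution cation exchange, collecting the early, presumably open, peak and verifying it by electron microscopy. Then I will remeasure open pools at matched ring concentrations. If the defect vanishes, my entry should describe altered ring opening in vitro.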